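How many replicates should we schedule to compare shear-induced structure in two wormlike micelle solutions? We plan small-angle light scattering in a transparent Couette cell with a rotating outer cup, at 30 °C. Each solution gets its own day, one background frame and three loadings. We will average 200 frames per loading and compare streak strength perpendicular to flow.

Before counting loadings, consider what they all share: a wall that sweeps through the beam. Replication shrinks random error, but preserves any signal that the equipment adds every time.

Your averages will include the cup's whole circumference, while each background covers one position. Streaks from elsewhere on the cup would inflate both results, and unequal backgrounds could create a very repeatable difference between the solutions.

Glass plate fixtures can mimic flow-aligned structure in this way, even under crossed polarizers, so your cup is worth testing. Begin each day with sample-free frames at several cup angles, at the measurement's beam position, exposure and gain. Clean and recheck if you see streaks, then cover any confirmed artifacts with a single mask for both solutions before azimuthal averaging. Use the scatter among three loadings, analysed that way, to decide whether you need more.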